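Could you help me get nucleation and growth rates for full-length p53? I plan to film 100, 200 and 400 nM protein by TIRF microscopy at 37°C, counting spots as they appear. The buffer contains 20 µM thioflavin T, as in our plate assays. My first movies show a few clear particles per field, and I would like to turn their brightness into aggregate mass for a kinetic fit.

Fitting these movies would probably make aggregation look too slow. Thioflavin T can inhibit dilute p53 assembly at just 10 µM, and your lowest sample contains 200 dye molecules per protein. No established factor corrects for this, so collect new movies.

Use 1 µM dye throughout, which shows single p53 aggregates without significantly disturbing their formation. Confirm that choice at your lowest measurably aggregating protein concentration by growing samples with 0, 0.5, 1, 5 and 10 µM dye. Equalize the dye just before endpoint imaging, then compare counts, areas and intensities. Adopt the lowest level that allows live detection and agrees with the sample grown without dye.

Next, run a pilot for up to 72 hours to choose the duration. Score each particle by summing (I − B)/B over its pixels, where I is intensity and B is background. Before converting this to mass, measure the remaining soluble protein and subtract it from the starting concentration. Keep particles seen below the solubility limit out of the mature-aggregate fit, since they may be soluble oligomers.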